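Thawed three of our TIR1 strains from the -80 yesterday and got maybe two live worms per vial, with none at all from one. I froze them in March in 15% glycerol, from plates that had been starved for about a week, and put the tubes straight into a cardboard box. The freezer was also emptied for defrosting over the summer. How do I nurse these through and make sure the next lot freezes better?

Two live worms are enough, since one fertile hermaphrodite will restore a strain. Move each survivor to its own freshly seeded plate at 20°C (15°C if temperature sensitive), handle them as little as possible, and don't bleach until you have plenty of gravid adults. Keep all the thaw plates for a week, including the empty one, because stragglers can appear late.

If that strain shows nothing in three days, thaw another whole vial quickly and spread it over two plates. Meanwhile, look for old plates to chunk, as dauers last for months, or request it from the CGC or the lab that made it. Confirm TIR1 and any degron alleles in the recovered lines by fluorescence or PCR and an auxin test.

My first suspect is the week of starvation, because freshly starved L1s and L2s survive best and those plates were well past their peak. The cardboard box probably added to it by cooling the tubes too quickly. Warming during the defrost could also have done this, so ask whether other people's previously good stocks from that freezer still thaw well. If they don't, refreeze the whole collection soon. Your glycerol is right, provided 15% was the final concentration.

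Next time, use two or three clean 6 cm plates that have run out of food within the past day and are crowded with L1s. Wash the worms off in S buffer or M9, add an equal volume of 30% glycerol freezing solution, and make five or six 1 ml vials, mixing as you go. Put them in a closed polystyrene box or isopropanol freezing container at -80°C overnight, aiming for about 1°C per minute.

Thaw one vial a week later, and keep the strain growing until that test gives you dozens of healthy worms. If recovery is still poor, try trehalose and DMSO freezing medium. Store duplicates in liquid nitrogen or a second freezer, and move boxes on dry ice during defrosts.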